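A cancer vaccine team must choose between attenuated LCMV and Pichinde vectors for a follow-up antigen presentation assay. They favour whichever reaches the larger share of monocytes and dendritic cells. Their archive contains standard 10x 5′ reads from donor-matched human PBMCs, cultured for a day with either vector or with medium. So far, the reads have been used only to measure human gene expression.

Can the archive inform this choice? Yes. Although both vectors' RNAs lack poly(A) tails, ordinary oligo-dT captures them, so starting again with custom primers would probably waste effort.

What should the team calculate? They should realign everything with NP, GP, L, Z and transgene sequences annotated in the reference. After checking mocks and ambient background, they should compare the fractions containing any vector gene, by donor and cell type.

Should there be enough signal? Yes, expect roughly a third of monocytes at a multiplicity of one, although RNA alone cannot establish antigen presentation.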